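When unlike candidates share a setting, the one best suited to it gets a head start.

Isolates of the yeast Candida damage cultured cells by growing filaments. In serum-free DMEM medium, the reference strain does this readily, but most vaginal isolates do not, and so appear misleadingly harmless.

In yeast extracts used to make protein, desalting favours creatine phosphate over fructose bisphosphate as the energy supply, probably by stripping out small molecules that the latter depends on. Leave the extract crude and the order can reverse.

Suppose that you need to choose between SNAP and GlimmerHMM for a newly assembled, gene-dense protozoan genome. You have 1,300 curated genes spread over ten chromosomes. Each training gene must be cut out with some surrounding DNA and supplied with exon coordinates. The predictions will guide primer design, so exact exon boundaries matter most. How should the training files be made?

A single way of cutting would commit both programs to one condition, and a poor fit would pass for poor ability. The surrounding DNA is the counterpart of the medium or the extract treatment. At the customary 1,000 bases, SNAP risks unfair rejection: its exon scores can fall ten points below those at 250, while GlimmerHMM's barely shift. This is unexplained and may vary between genomes.

Treat flank length as seriously as gene count, and select it separately for each finder.

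1. Withhold one chromosome for testing and other genes for tuning.
2. Export the remainder with 250, 500 and 1,000 bases per side, adjusting coordinates and confirming identical gene lists.
3. Train both programs on each export.
4. Score exact exon matches within the tuning genes, from start to stop codon.
5. Keep each program's best length, and evaluate once on the test chromosome.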